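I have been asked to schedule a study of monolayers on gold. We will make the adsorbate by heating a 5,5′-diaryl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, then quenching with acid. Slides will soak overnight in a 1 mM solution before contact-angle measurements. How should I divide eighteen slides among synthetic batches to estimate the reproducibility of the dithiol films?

Three batches of six would be natural, but every batch passes through the same fierce step, and I am assuming that it does just one thing. If it also attacks another part of the molecule, replication will faithfully reproduce the wrong substance. I remember that an aryl azide dye, used as a supposedly unreactive control, can attach itself to a reactive protein cysteine. Repeating that control wouldn't make it valid.

For me, the unexamined assumption is that both aryl–sulfur bonds survive. Thiolate at this temperature can remove one sulfur from this framework, leaving mainly a dibenzothiophene. The evidence is slim, but our substrate is close enough that I should expect it. It has no thiol anchors, so I might blame poor films on a dithiol that we never made.

I will book one small synthesis before any surface work. That day, I'll inspect the protons ortho to the biaryl bond, since strong deshielding would suggest the bay of a closed ring. Next comes accurate mass with gentle ionization. A loss of 62.019 indicates one remaining sulfur, while 28.031 or 30.047 indicates two, and only then does thiol versus disulfide matter. If sulfur is missing, I'll try less heat or time and remeasure. I'll allocate six slides each to three batches only once each is confirmed as dithiol.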